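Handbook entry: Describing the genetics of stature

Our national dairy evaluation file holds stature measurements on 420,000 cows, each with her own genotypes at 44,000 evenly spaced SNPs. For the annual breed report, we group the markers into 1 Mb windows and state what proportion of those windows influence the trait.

1. Compare the counts. Estimating this proportion, P, on a thinned panel first is useful when SNPs vastly outnumber records and empty windows can fit noise. Here records outnumber SNPs almost tenfold, so estimate it directly.
2. Fit the window mixture to all SNPs with a common effect variance, which keeps inclusion distinct from exclusion.
3. Draw P from Beta(1 + w, 1 + W − w), with w of W windows included, as a uniform prior implies.
4. Check convergence from distant starts, then report the posterior mean and credible interval.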